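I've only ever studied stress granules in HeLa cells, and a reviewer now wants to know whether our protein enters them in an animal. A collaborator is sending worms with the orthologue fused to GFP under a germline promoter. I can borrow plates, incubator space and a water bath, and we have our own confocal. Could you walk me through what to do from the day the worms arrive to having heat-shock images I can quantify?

Allow about two weeks, and ask your collaborator for a stress granule marker strain, such as tagged GTBP-1 (worm G3BP).

- On arrival, transfer worms to OP50-seeded NGM plates. Keep them fed at 20°C for two generations, and check fluorescence. You may be advised to use 24 to 25°C to limit transgene silencing, but that can suppress heat-induced granules in the gonad core. If the GFP fades, ask for a knock-in.
- Pick L4 larvae (pale crescent midbody) the day before imaging.
- Submerge Parafilm-sealed plates at 32°C for two hours, keeping controls at 20°C. Try three hours, then 34°C, if nothing forms.
- Mount on 2% agarose in 1 mM levamisole, avoiding azide, which induces granules.
- Take gonad z-stacks within ten minutes, using fixed settings.
- Count granules blind, per animal, in 15 to 20 worms per condition on three days.

Score the gonad's central core, because perinuclear P granules exist without stress. Colocalisation with a red marker would best convince your reviewer.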